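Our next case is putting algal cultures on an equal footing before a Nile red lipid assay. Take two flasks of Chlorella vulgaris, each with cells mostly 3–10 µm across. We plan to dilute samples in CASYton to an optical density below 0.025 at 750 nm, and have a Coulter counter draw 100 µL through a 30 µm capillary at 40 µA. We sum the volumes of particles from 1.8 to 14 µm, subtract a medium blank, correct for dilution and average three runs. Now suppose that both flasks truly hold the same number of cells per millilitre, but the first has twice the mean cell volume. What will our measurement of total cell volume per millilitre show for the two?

A Coulter counter registers the electrolyte displaced by each particle, so pulse height is close to proportional to cell volume. Summing the pulses from a known volume of sample therefore captures both cell number and cell size. The question is whether anything would treat your two flasks unequally.

The size window is the first candidate, since losing the largest cells would compress the difference. However, doubling volume increases diameter only about 1.26-fold, and both populations lie mostly at 3–10 µm, comfortably within 1.8–14 µm. Those cells are also about 10–33% of the aperture diameter, where the response is close to linear. A substantial share of the volume would have to sit in clumps or mother cells above 14 µm to matter. Nothing you describe suggests that, and it would show as a distribution running into the upper cutoff.

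Coincidence is the other candidate. At an optical density below 0.025, I would roughly estimate a few hundred thousand cells per millilitre. With a sensing zone of a few tens of picolitres, only around one or two percent of cells would share it with another. Even then, two cells tend to register as one larger particle, so summed volume suffers less than the count. Reaching that optical density may require more dilution for the first flask, but your dilution correction removes the difference.

You should therefore see about twice the total cell volume per millilitre in the first flask, with similar corrected cell counts and a diameter distribution shifted upward by about 26%. To load equal cell volume into the Nile red assay, take half as much culture from the first flask as from the second and make both up to the same final volume.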